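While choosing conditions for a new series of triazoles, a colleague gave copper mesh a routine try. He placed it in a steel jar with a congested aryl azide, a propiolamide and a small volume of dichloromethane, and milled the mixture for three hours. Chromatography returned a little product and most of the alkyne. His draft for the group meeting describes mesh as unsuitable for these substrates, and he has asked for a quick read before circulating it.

Calling mesh unsuitable would mistake the yield of one short, reductant-free run for the best the metal can do. With congested substrates, the attainable yield may be several times higher. Sodium ascorbate is easy to dismiss when the copper is already metallic, but it can improve conversion substantially, and product can keep accumulating well beyond three hours.

He should repeat the reaction with 1.0 equivalent of sodium ascorbate and allow 6–8 h at 30 Hz. Beforehand, he should verify the azide's thermal and impact stability and exclude leftover sodium azide, an explosion hazard with copper or dichloromethane. A parallel jar lacking ascorbate will show whether the benefit holds for his compounds, which matters because it rests on very few examples.

Both jars should be assayed by NMR against an internal standard at 3, 6 and 8 h, with further milling if conversion is still growing. Visible etching of the mesh would be a supporting sign of activation. Any comparison with another copper source should use the same duration. His verdict should wait for those measurements.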